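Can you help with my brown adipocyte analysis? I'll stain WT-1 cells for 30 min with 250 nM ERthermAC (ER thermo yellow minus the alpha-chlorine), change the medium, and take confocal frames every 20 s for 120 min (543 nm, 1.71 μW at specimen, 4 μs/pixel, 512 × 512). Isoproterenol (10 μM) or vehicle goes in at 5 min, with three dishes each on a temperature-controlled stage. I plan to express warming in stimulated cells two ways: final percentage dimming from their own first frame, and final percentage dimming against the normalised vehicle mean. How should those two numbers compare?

The gap depends entirely on how much your vehicle cells drift. If stimulated cells retain a fraction S and vehicle cells a fraction V, your two measures are 1 − S and 1 − S/V.

Bleaching could separate them, but your exposure is tiny. About 360 scans of one second at 1.71 µW deliver 0.65 mJ. Over an assumed 200 µm field, that is roughly 1.6 J/cm², or around a thousand excitations per molecule. A reasonably stable BODIPY-type dye should lose about a percent or less.

Washout is the other candidate, since removing the chlorine removes the reactive group that could anchor the dye covalently. However, the dye remains lipophilic and should largely stay partitioned in cell membranes. The loss would also need to be sizeable: with S at 0.60, a 5% vehicle decline only changes 40% dimming to 37%, and a ten-point gap requires a decline of about 14%.

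I would expect the two numbers to agree within a few percentage points, with the vehicle-corrected one slightly smaller if there is any fading. Use that as your main figure, show the vehicle trace, and label both as dimming rather than degrees.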